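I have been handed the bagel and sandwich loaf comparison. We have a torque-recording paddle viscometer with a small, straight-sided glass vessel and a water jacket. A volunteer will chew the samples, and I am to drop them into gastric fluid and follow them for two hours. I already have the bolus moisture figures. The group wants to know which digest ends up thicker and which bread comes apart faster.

What will actually break up a wad of bagel? The glass offers nothing to catch it, so my paddle could tow it around while I mistake that torque for digest viscosity. A smaller paddle would probably be worse.

I need stationary edges. I will keep this paddle and bond three thin plastic ribs vertically to the wall, evenly spaced, leaving about 1 mm of clearance. That gap is borrowed from the Rapid Visco Analyser, so I must watch a pilot here. Does the paddle clear, do the ribs survive warm acid, and does the wad really break?

I will reject the first three boluses, water the rest to 25% solids, and halve that with gastric fluid and pepsin at pH 3. I will try 120 rpm at 37 °C, then fix the settings for randomised triplicates, sampling every second.

I must resist smoothing away spikes. They are probably fragments snagging, and when they end hints at disintegration speed. Final baselines will give relative thickness only. Sieving the neutralised digests that afternoon will show what remains.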